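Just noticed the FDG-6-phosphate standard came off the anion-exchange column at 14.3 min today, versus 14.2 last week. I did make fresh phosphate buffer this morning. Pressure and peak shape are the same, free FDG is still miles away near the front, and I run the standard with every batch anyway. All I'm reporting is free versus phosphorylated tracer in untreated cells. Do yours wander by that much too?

A shift of 0.1 min is entirely normal for anion exchange. It's about 0.7% of the retention time, and a tiny difference in the pH or strength of fresh phosphate buffer, or in room temperature, easily accounts for it.

With pressure and peak shape unchanged and free FDG well separated, your free versus phosphorylated result is unaffected. Set the integration window from today's standard and carry on with the batch.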